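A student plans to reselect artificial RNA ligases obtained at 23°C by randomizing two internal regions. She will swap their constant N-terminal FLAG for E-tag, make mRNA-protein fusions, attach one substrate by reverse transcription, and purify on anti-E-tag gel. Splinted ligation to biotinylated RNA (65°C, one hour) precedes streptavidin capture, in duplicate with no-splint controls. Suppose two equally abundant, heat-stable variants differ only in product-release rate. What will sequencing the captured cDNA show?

Reverse transcription joins one substrate to the cDNA of each fusion, so each ligase acts on a single tethered substrate. Once ligation occurs, that cDNA is covalently linked to biotin and can be captured whether the product stays in the active site or leaves. Recovery therefore reports the probability of completing one ligation within the hour.

The tag swap could matter if FLAG had become part of the fold or active site during the original selection. A short, charged terminal tag is much more likely to be a flexible appendage, however, and both variants receive the same replacement. To change the comparison, E-tag would have to abolish activity or affect the variants unequally, and nothing here suggests either.

A faster-releasing enzyme could also go on to ligate substrates on other fusions. At the roughly nanomolar concentrations typical of mRNA display, this should be minor beside reaction with a tethered substrate, whose effective concentration is roughly micromolar or higher. It would also label the cDNA of either variant indiscriminately, giving the faster enzyme's gene no advantage.

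Sequencing should therefore show the two variants at approximately their starting 1:1 ratio, with both recovered above the no-splint background. This single-turnover selection can enrich ligases that work at 65°C, but it does not reward faster product release. Distinguishing the two would require a multiple-turnover assay with free enzyme and excess substrate.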